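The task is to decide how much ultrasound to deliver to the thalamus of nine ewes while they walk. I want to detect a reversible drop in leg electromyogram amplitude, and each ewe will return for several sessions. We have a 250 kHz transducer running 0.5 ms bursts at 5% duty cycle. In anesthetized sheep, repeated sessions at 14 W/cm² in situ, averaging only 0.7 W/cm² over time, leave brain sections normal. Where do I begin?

Cumulative injury is the obvious fear, but the normal sections after repeated exposure put it aside for doses up to that level.

It is tempting to stop there. Yet I would be using a test of harm, made on an unconscious subject, as a test of acceptability to a conscious one. Anesthesia conceals whatever an animal would have done about a stimulus, so even a dose that looks tiny on paper has never faced that second test.

For me, the unmeasured quantity is how much a walking ewe will disregard. If I overshoot it, her movements will swamp a thalamic effect of a few percent, and I'll have disturbed nine animals to get a false negative.

I couldn't calculate the answer from the heating or the time average. It is simply a known feature of awake sheep that most shake their heads or start suddenly at this setting. They may feel something in the scalp, which meets the beam before the skull weakens it, but that is unproven.

I'll begin with ten-second trial sonications in each ewe, dropping the intensity after every reaction until she takes no notice. Most should end around a third of the anesthetized value, roughly 5 W/cm² pulse-average, and one might need a tenth. I'll keep each ewe's level for both target and off-target sessions, and confirm that a minute's sonication still gives a contralateral decrease, expecting about 2–4%.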